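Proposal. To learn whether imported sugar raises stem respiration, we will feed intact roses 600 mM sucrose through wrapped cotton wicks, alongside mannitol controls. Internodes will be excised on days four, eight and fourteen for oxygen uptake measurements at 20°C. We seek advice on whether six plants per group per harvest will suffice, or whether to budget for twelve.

Review. Either number presumes that a dense solution will pass along fibers undiminished. Solute can instead be left on them as water escapes, and replication cannot average away a loss that always runs in one direction.

Here the stems would be short of sucrose, and even twelve plants might yield only a more precise underestimate of the respiratory response. In rose, wrapping does not stop sugar crystallizing on wicks at 300 mM or higher, probably because some evaporation persists.

Please keep the concentration, switch to rachis feeding, and choose the sample size from a pilot of that route. Reduce the adjacent leaf to its two basal leaflets, immerse its cut central stalk at once in 1.5 mL of solution, and refill regularly. For both later harvests, schedule a 0.5 cm recut on day seven, followed by immediate reimmersion.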